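Breeders expose wheat lines to bunt fungus to decide which resistance genes are worth keeping. Do this indoors, after weeks of artificial chilling, and some lines that hold up in the field will fail. The cold is probably responsible, and good genes end up rejected.

Now consider targocil, which blocks a bacterium from exporting a wall polymer. It stops *Staphylococcus aureus* growing in broth, but in serum the polymer can keep piling up at far higher doses. We don't know why.

What they share is a pattern: the organism looks easier to defeat in the laboratory's substitute for real life.

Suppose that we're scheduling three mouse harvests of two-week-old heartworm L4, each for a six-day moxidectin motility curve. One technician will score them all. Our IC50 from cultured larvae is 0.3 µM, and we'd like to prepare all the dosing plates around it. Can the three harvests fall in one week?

Notice that the timetable commits every replicate to a range learned from artificially reared animals, just where susceptibility tends to be exaggerated. Our culture dish is the greenhouse, or the broth, and our mouse is the field, or the serum. We'd have used all three harvests before the first day-six reading showed that the doses were too low.

Host-reared L4 are much less sensitive. Their moxidectin IC50 is somewhere around 50–65 µM, probably because they develop properly while cultured larvae merely keep moving. So run the first harvest at 0.3, 3, 10, 30, 60 and 100 µM, with matched vehicle, adding 200–300 µM only if it stays dissolved. Since that estimate is rough, schedule the other harvests after the first reading, and adjust their doses to straddle 50% immobility.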